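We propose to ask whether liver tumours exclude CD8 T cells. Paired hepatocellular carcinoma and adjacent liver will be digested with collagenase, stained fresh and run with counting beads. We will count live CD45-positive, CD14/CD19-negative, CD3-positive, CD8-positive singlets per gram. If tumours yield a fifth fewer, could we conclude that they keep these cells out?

Reviewer's comment: Your count relies on an identity rule borrowed from blood. In a new tissue, supposedly exclusive markers often appear on other cells. A genetic switch used to target surface glia in flies, for instance, also operates in deeper glia in young larvae.

Here CD14 is meant to remove monocytes, but liver CD8 T cells can acquire it, including strong cytokine producers. The affected fraction can be roughly threefold higher in tumour, so gating alone could create your deficit.

Give CD14 its own channel and dump only CD19. Remove myeloid cells by scatter and CD3, keep strict singlets, and then display CD14 against a fluorescence-minus-one control. Labs disagree on how common these cells are, so measure their fraction in both tissues and compare totals that include them.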